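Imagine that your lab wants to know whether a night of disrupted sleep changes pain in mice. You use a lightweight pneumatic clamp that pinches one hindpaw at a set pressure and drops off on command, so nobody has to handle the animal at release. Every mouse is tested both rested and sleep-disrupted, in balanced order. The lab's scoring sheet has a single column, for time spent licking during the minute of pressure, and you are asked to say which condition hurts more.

The number in that column comes from a mouse dividing one minute among several actions. Under moderate discomfort, it turns and licks. As the response intensifies, it may shake the paw hard, and a paw in motion is presumably difficult to lick. You can therefore get a low score at either end of the pain scale.

The two changes that matter most are to time the shaking and to keep watching after the clamp falls away. Controls soon lose interest in the paw, while sensitized mice can lick for minutes.

Begin by filming an unstimulated baseline, to see whether sleep disruption itself provokes either behavior. Film about 60 seconds of pressure, then a fixed recovery window. Five minutes is a sensible first choice, provided your pilot controls finish responding within it. In all three periods, mark where each episode of shaking or licking starts and stops. Report seconds and bouts, since single licks are too quick to count.

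Commit beforehand to three outcomes: shaking time under pressure, licking under pressure, and licking after release. If you want one figure for the pressure period, add shaking seconds to licking seconds, count overlap once, and divide by the seconds observed. That index is unvalidated and can conceal a switch, so display its parts.

Now read the outcomes together. More shaking and prolonged licking afterward mean a stronger response, even if your original column went down. To claim less pain, you need less responding, no replacement behavior, and intact movement.

Finally, check your interpretation, because the evidence for this reversal is slim and the competition is inferred. Plot shaking against licking mouse by mouse, and look through the timelines. Log jumping and escape attempts, and use an open field to assess general hypervigilance. Then confirm the direction with a different sustained stimulus. Bear in mind that unchanged heat latencies or formalin licking would not exclude an effect.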